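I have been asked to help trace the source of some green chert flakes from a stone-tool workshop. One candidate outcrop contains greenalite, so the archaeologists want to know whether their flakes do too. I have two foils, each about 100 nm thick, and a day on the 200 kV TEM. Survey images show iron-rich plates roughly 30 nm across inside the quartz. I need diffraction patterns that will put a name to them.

Before recording anything for indexing, I should let the beam amorphize the quartz around each plate. Quartz loses its order faster than greenalite does. My usual low-dose habit would preserve its dominant reflections, and subtracting those would leave double-diffraction spots at g(mineral) ± g(quartz).

The change is permanent, so texture images, any valence measurements and calibration on fresh quartz come first. The selectivity is a practical observation without measured dose thresholds, so I will try a spare plate.

I will save a starting pattern, then illuminate the whole selected area at imaging intensity, condensing gradually if necessary but never fully. When the quartz spots become a halo near 4 Å and sharp spots remain, I will stop.

With plates edge-on, I need both the 7.2 Å basal spacing and the roughly 23 Å superlattice, since related silicates share the former. Mineral spots should stay put at unchanged tilt, while new ones at 2.97 and 2.53 Å would suggest breakdown to magnetite. I will repeat this on several plates and check their X-ray spectra.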